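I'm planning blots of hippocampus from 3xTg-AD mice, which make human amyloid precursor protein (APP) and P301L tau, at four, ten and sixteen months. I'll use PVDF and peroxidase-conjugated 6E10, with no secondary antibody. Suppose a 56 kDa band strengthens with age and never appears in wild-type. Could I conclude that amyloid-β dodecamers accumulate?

Most people would worry about mouse IgG heavy chain near 50 kDa, but you have no anti-mouse secondary to light it up.

My concern is that you would be naming a molecule from its mass and a plausible story. Unrelated or rearranged molecules can weigh the same, and the familiar candidate usually gets the label. Beer from fungus-infected malt contains a marker with the mass of a well-known plant compound and a similar fragment spectrum, yet it separates from the authentic compound when the two are run together.

Your familiar candidate is the dodecamer, and its rival is human tau, which runs at about that size. Tau also accumulates with age and is also missing from wild-type in its human form. Your result would fit either, and you could report an amyloid time course that belongs to tau.

So no, not yet. Mice expressing mutant human tau without human APP can give a 6E10 band near 55 kDa, possibly through cross-reaction, though this is thinly documented and may not hold in every line. Add tau-only hippocampus at each age, from rTg4510 or JNPL3, which share your mutation. Use a total human tau blot to compare positions and verify that the controls have at least as much tau. If they show the band, withhold the dodecamer label and test whether tau immunodepletion removes it.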